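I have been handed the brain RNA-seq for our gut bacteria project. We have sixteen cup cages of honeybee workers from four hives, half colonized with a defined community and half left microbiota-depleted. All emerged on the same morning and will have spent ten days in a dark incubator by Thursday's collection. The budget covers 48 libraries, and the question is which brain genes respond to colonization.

Three bees per cage is tempting, but equal age doesn't guarantee equal maturation. Some caged workers turn forager-like by day 8, and that state can involve roughly ten times as many brain genes as microbiota does. An uneven draw could fake or bury my effect.

So I'll collect extras, weigh bodies and guts, and score hypopharyngeal glands blind. I'll cluster each bee's cuticular hydrocarbon profile alongside hive nurses and foragers, expecting lighter bodies and smaller glands among the forager-like. Only then will I choose brains, balancing states across treatments. If colonization itself shifts state, I'll choose randomly and report adjusted and unadjusted results.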